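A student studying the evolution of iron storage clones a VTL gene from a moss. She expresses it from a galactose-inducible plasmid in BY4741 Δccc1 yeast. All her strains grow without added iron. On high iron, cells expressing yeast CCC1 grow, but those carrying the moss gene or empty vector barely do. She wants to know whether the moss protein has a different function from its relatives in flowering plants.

**1. Do these plates show that the protein has a different function?**

No. They show only that it did not complement in BY4741. Some plant VTLs give no rescue there despite working in DY150, which derives from W303. The CCC1 control cannot guarantee that a weaker transporter would be detected.

**2. Which experiment should come next?**

She should move the plasmid into DY150 Δccc1 before redesigning it or screening more colonies. She should spot fivefold dilutions on selective galactose plates with and without 5 mM FeSO4, including wild-type, empty-vector and Arabidopsis VIT1 controls, all in the DY150 background. The basis for this advice is narrow and may not extend to moss, which she can check by plating both backgrounds together.

**3. How should she read the new plates?**

Growth above the empty-vector mutant on high iron supports removal of iron from the cytosol, without showing where it goes. Another negative calls for lower iron and checks of protein accumulation and localisation. It would still leave transport in the moss possible.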